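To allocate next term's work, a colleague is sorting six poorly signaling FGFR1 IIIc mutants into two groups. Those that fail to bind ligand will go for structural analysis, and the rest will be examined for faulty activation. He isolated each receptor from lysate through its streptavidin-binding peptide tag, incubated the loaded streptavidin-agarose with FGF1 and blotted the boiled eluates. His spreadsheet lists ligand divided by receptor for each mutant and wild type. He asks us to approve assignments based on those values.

The assignments should wait for a repeat with FGF2. His values assume that the receptor brought down all the FGF1, yet the resin alone can hold substantial amounts. With equal receptor capture, specific signals M and W, and background B, his comparison gives (M + B) / (W + B). When B equals W, a mutant that binds nothing scores 0.5. He could spend a term seeking an activation defect in a receptor that simply cannot bind. Dividing by receptor does not remove the error, and it especially flatters poorly captured mutants.

FGF2 is the better starting ligand on this support despite being more basic. For each sample, he should briefly sonicate about two million cells in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40 with protease inhibitors. The cleared lysate goes onto equilibrated resin for an hour at 4°C, followed by lysis buffer and PBS washes.

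Each sample then receives 5 µg FGF2 for an hour at 4°C, as does an equal volume of receptor-free resin. Heparin can be omitted. He should wash with lysis buffer containing 0.3% Nonidet P-40, finish with PBS, elute in Laemmli buffer and detect both proteins.

Because this procedure has not been widely tested, he must verify that wild type recovers much more ligand than receptor-free resin, tuning bead volume and wash number as needed. A dominant background cannot be subtracted reliably. The spreadsheet should then use (sample FGF2 − receptor-free FGF2) / captured FGFR1.

Well-captured mutants with reproducibly low values can go for structural analysis. The others need a downward titration, because the starting dose may saturate them, and a check of surface expression, because lysis exposes receptors trapped inside cells. Only those passing both checks belong in the activation project.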